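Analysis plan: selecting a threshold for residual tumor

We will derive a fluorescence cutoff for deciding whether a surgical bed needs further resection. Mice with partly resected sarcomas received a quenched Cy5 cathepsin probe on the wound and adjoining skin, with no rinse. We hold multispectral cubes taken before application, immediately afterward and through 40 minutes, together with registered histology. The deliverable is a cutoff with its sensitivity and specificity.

A cutoff based on one dye spectrum could label pooled probe as cancer, because intact probe still glows. Its spectrum can differ, so we will fit it separately. We will take the intact reference from skin immediately after application and the activated reference from tumor at peak, subtracting each site's autofluorescence. Every cube will be unmixed with nonnegative weights into intact, activated, tissue and stage components. Only baseline-corrected activated signal will determine the cutoff. Since the accuracy gained is unknown, we will also derive the cutoff without the intact component and compare.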